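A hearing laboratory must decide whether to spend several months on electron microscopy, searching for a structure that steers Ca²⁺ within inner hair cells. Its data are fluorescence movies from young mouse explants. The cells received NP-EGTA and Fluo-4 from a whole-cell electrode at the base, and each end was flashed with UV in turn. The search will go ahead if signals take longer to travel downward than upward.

**Would slower downward spread justify the search?**

It would not. The electrode continually supplies chelating cage, probably weakening approaching signals, and can create a roughly twofold asymmetry.

**Which measurement should decide?**

Load NP-EGTA AM and Fluo-4 AM, then flash either end of unpatched cells. Compare slopes of distance against half-rise time, matching loading batch and amplitude because concentrations are unknown.

**What if the directions then look alike?**

The case for microscopy largely disappears. A small real difference remains possible, and the comparison alone would not prove how the electrode interferes.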